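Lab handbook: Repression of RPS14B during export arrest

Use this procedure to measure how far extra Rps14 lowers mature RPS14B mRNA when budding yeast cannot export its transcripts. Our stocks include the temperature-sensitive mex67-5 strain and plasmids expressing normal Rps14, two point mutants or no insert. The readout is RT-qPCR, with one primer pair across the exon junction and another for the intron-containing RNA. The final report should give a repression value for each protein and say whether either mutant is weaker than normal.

1. **Build mex67-5 rrp6Δ and transform it with all four plasmids.** This choice matters most. With mex67-5 alone, the nuclear exosome can destroy retained mRNA even in the no-insert control, so strong and weak repressors look alike. Removing the nuclease Rrp6 can restore a signal to repress. Include wild type and both single mutants to separate the effects of each mutation.

2. **Grow selectively at 25°C to early log phase.** Save a baseline sample, then transfer half the culture to 37°C to stop export.

3. **Fix the harvest time using empty vector.** Try 15, 30, 60 and 120 minutes, expecting about an hour as a first guess. Pre-existing cytoplasmic RNA declines as roughly 2^(−t/h), where t is elapsed time and h is half-life. Choose the earliest sample in which it has largely cleared and ample spliced RNA remains for measuring a severalfold decrease. Heat temporarily represses ribosomal protein genes, and several hours of it can deplete spliced RNA in rrp6Δ even without an export block.

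4. **Assay the two RNA forms separately.** Normalise to SCR1 and stay within the quantitative range of the PCR. Both forms are subject to decay, so their ratio is not by itself a measure of splicing.

5. **Calculate 1 − S(construct)/S(empty vector).** S is normalised spliced RNA from the same strain, temperature and time. Report the baseline value too, because constitutive Rps14 acts before arrest.

6. **Validate before comparing mutants.** The method has only limited, qualitative support, and results vary among laboratories. Verify that the deletion raises RPS14B in blocked empty-vector cells and that normal Rps14 brings it down again. Confirm nuclear retention in the double mutant by in situ hybridisation.

7. **Respect the limits.** A control near the detection limit makes a negative result uninformative. Another nuclease, such as Rat1, may be responsible. Conversely, if the target remains plentiful in blocked mex67-5 cells, the deletion is unnecessary.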